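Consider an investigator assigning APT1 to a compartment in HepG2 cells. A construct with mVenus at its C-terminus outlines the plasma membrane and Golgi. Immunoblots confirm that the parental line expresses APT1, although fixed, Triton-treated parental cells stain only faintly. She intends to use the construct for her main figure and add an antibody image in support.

The only evidence of location comes from a fusion twice the size of the native enzyme. Fluorescent protein tags appear to drive APT1 to the Golgi and plasma membrane, whereas untagged, myc-tagged and endogenous forms are largely mitochondrial. The faint antibody image offers no support, since conventional permeabilization can miss endogenous APT1 altogether.

Denaturing antigen retrieval is thought to uncover the epitope and is used instead of Triton. Fixed, quenched cells spend 30 minutes in pH 9.0 buffer containing 5% SDS, 10 mM Tris base and 1 mM EDTA. They are then heated in that buffer at 95°C for 5 minutes, cooled, washed thoroughly in PBS, blocked overnight and immunostained.

Experience with the technique varies among laboratories. Each user should therefore test it beside Triton and require that the signal be lost after knockdown. Fractionation supplies an independent check: APT1 should enrich with TOM20 in gradient-purified mitochondria depleted of GM130 and tubulin. With equal protein loaded per lane, this establishes enrichment but does not measure the mitochondrial share of total APT1.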